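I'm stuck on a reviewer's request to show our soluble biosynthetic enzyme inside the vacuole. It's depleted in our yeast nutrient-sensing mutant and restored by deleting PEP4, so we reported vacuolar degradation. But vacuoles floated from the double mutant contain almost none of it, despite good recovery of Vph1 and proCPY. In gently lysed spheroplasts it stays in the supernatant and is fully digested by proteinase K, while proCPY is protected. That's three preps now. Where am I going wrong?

Your preps look sound, and it's the conclusion that probably needs changing. Without Pep4, a vacuolar substrate should accumulate inside, float with the vacuoles and resist proteinase K. Your proCPY does that, while the enzyme behaves as cytosolic, so the rescue is most likely indirect.

I'd stop floating vacuoles and test these, likeliest first:

1. Deleting PEP4 may restore synthesis, since it alters amino acid recycling and biosynthetic genes respond to nutrients. Run qPCR on wild type, both singles and the double at matched density. If mRNA tracks protein, confirm with a promoter reporter.
2. It may indirectly slow degradation, perhaps by shifting TORC1 signaling and removing a phosphorylation that destabilizes the enzyme in your mutant. That mechanism is untested, so compare band mobility across the four strains, with and without phosphatase treatment. Less phosphorylation in the double than in your mutant would suggest an effect upstream of degradation. Compare half-lives by cycloheximide chase, remembering that the drug itself activates TORC1, or pulse labeling if the enzyme is long-lived, which also reveals translation changes. If decay differs, test 50 µM MG132 in a pdr5Δ background.
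3. The double may carry a suppressor. PEP4 on a CEN plasmid should bring the depletion back. If it doesn't, remake the strain by crossing and compare several spores.

Put the fractionation and protection data in the paper, and remove the vacuolar degradation claim, including from the title, abstract and model. You could tell the reviewer: "The requested experiments show that the restored enzyme is cytosolic and do not support direct vacuolar degradation. We now conclude that its depletion depends on PEP4, probably indirectly, and leave the site of any degradation unresolved."

If time is short, prioritize the qPCR and complementation, check your existing blots for a band shift, and tell the editor early that the interpretation has changed.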